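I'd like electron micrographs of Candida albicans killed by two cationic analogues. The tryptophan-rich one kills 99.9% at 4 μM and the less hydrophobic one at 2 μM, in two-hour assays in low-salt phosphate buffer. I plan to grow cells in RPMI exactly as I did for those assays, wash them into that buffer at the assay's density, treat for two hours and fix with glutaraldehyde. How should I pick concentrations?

Buffer potencies and RPMI in one plan suggest a familiar difficulty, in which an adjustment suited to one class is imposed on another. For dilute cultures treated in medium, a tryptophan-rich peptide can work at its buffer concentration while a relative needs about thirty times its own, probably in part because their salt tolerance differs.

That requires a change of conditions during exposure. Your RPMI is washed away before any peptide arrives, and the buffer, density and time match the killing assay. You have nothing to convert.

Use the values directly: 4 μM for the tryptophan-rich peptide and 2 μM for the other. Include the usual untreated sample, fix all three at two hours, and process them together.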